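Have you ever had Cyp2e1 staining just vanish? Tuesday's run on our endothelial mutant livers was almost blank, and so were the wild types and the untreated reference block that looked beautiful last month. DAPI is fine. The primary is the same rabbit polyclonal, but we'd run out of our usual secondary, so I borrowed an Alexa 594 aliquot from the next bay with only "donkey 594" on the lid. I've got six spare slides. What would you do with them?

I'd suspect the borrowed secondary. "Donkey" names the host, so it could easily be anti-mouse or anti-goat, and your blank reference block points to a staining failure.

Ask its owner, get a verified anti-rabbit, and spend two slides, preferably reference sections. Stain both with your usual primary, giving one the verified secondary at about 1:500 and the other the borrowed one. If only the verified one works, stain the remaining four.

If both are blank, check the 594 channel with a known good slide, then try fresh primary and retrieval buffer on one more. If both work, Tuesday was probably a processing slip.

You can probably rescue Tuesday's slides too. Soak off the coverslips in PBS, reblock and add the correct secondary, since the primary should still be bound. Try that first and you may keep all six.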